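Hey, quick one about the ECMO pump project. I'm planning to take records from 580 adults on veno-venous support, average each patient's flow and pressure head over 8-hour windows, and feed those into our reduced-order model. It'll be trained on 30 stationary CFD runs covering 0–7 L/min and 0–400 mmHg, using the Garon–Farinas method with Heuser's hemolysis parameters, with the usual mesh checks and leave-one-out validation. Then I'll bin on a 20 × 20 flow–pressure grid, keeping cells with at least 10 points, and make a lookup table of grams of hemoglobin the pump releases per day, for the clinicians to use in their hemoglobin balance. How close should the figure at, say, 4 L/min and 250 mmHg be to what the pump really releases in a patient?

Let's follow the hemoglobin. At 4 L/min and roughly 100 g/L, about 600 kg passes through the pump daily, so each millionth released per pass adds 0.6 g/day.

We get that fraction by reducing the flow field to a scalar stress and applying Heuser's power law, fitted to porcine blood under uniform laboratory shear. Pump cells experience brief, fluctuating stresses, and Garon–Farinas assigns damage even where stress is too low to release anything. Such calculations often overshoot severalfold or by orders of magnitude. Mesh checks and leave-one-out validation only show that we reproduce our own model. Averaging over eight hours hides peaks, but that is probably a much smaller error.

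Whatever really escapes then binds haptoglobin or is cleared, mixed with hemoglobin released by the oxygenator, cannulas and clots. We therefore cannot calibrate the pump's share directly from patients' plasma levels.

So we should not expect the figure at 4 L/min and 250 mmHg to be close. It is probably too high, potentially tenfold or more, and only measurement can establish the factor. We can offer a relative index for comparing operating points, but should keep grams per day out of the clinical balance until we calibrate this pump in human-blood loops, and even then treat it as approximate.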